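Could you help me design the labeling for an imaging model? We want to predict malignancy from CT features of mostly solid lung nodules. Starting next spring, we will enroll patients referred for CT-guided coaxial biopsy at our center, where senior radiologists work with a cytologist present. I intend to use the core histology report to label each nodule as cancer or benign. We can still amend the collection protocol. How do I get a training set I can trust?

Most people would copy the core reports straight into the label column. That would leave roughly a tenth of your cancers without a cancer label, and penalize the model for recognizing them. Discarding inadequate cores will not cure this, because some missed cancers read as benign.

Amend the collection first. In every stable patient, remove the gun after coring, aspirate through the introducer, and put part in 10% formalin for a cell block. Keep the cores, since the block by itself misses about three cancers in ten. The specimens fail partly in different people, and labeling a nodule malignant when either is positive halves your missed cancers. Around one in twenty will still slip through, so follow negatives to a final diagnosis before calling them benign.

Record each specimen's result separately. I would change my mind about the block if follow-up showed that your cores rarely miss, or that a separately reported extra core rescues as many cancers. A hundred biopsies would contain too few misses to establish that equivalence. For spring, write both specimens and follow-up into the protocol.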